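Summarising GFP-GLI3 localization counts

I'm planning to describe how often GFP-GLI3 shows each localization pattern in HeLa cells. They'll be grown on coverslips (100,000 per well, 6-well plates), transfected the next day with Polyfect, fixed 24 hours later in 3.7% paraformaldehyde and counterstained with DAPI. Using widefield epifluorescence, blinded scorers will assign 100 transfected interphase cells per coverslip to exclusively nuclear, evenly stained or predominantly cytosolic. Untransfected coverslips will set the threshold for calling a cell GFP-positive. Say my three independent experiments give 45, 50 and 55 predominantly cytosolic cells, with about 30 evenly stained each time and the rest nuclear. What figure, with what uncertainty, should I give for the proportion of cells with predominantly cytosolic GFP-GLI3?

Scoring 100 cells gives one estimate of the proportion in that transfection. Cells on a coverslip share their culture and handling, so the independent experiment is the unit of replication, and your uncertainty should come from the three percentages.

The mean of 45%, 50% and 55% is 50%, with a sample standard deviation of 5 percentage points. The standard error is 5 divided by the square root of 3, or 2.9 points. Multiplying by the t value for two degrees of freedom, 4.30, gives a 95% confidence interval of about 38% to 62%.

Counting 100 cells at a true proportion of one half produces a standard deviation of 5 points by itself, so your experiments agree as well as you could expect. The interval is wide mainly because there are only three of them.

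Report that GFP-GLI3 was predominantly cytosolic in 50 ± 5% of transfected interphase cells at 24 hours (mean ± SD, three independent experiments, 100 cells each), and show the three individual values.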